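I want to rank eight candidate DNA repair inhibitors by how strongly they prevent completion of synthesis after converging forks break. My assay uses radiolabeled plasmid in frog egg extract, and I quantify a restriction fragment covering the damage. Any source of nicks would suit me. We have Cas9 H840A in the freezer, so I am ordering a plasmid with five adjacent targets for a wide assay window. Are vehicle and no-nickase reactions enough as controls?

**Best answer:** Change the plasmid before you order it. Five adjacent targets break most molecules, but can leave synthesis at the no-repair level even in vehicle. Your compounds would have nothing to inhibit, and all would look inactive. Lingering Cas9 is the suspected obstacle, although this has not been established.

Since any nick suits you, remove the nicking enzyme and keep the nicks open another way.

1. Build an array of six tet operators alternating with five Nb.BsmI sites, repeating every 23 bp, with every nick on the same strand.
2. Nick in vitro and gel-purify the nicked circles, leaving the enzyme behind.
3. Prebind Tet repressor for one hour, and put it in the replication extract too. It inhibits resealing while letting forks through.
4. Prepare matching reactions without repressor as no-collapse controls, for vehicle and for each compound.
5. Run early samples undigested. With L and C as the linear and circular monomer signals, the collapsed fraction is f = 2L/(L + C). If the linear band is hidden, use f = 2(1 − C/C₀), where C₀ is the control's peak circular signal. Fast repair makes collapse look lower than it is.
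6. At about two hours, purify with phenol–chloroform. Spin columns are tempting for a screen, but they lose the large repair products.
7. Digest, divide the array fragment's signal by that of a control fragment, and divide again by the same ratio from the no-collapse reaction. Count slightly shorter array bands, because repair often removes whole repeats.
8. Compare the result with 1 − f/2, adjusted for replication efficiency, which your compounds may also change.

Expect nearly complete collapse, with vehicle close to the no-collapse control and full inhibition near half of it. That is the window you wanted. Confirm it with vehicle first, and remember that the ranking reflects completion of repair and says nothing about accuracy.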